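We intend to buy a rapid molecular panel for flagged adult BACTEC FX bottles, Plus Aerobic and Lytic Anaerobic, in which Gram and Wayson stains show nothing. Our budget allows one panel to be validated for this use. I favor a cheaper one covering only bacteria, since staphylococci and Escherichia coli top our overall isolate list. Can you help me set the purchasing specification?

Require Candida albicans coverage. Staphylococci and E. coli are dependably seen on smears, so your overall list misrepresents the bottles this panel would test. Among isolates that evade both stains in your type of system, about half are yeasts, nearly all C. albicans, and a bacterial panel would detect none of those. Before ordering, count a year's misses by species at each staining step, per isolate and per patient episode, and use the double misses to choose the remaining targets. Whichever panel you validate, subculture and reincubate these bottles, because candidemia is still possible.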